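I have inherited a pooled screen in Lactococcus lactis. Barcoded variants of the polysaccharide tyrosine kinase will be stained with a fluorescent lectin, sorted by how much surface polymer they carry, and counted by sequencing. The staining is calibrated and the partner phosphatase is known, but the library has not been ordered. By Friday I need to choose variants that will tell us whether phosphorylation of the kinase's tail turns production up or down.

Most people would start by filling the library with tyrosine-to-phenylalanine variants and labeling them unphosphorylated. But an unmodified tail can grip the next subunit through a tyrosine hydroxyl. Either removing that hydroxyl or phosphorylating it can release the grip, so those variants might sort with highly phosphorylated cells. Deeper sequencing would only make me more confident in a backward answer.

I therefore need three barcoded strains with normal tails. One gets alanine at the Walker A lysine, which I will locate by alignment. That preserves the protein, which export may require. Another loses the phosphatase, and the last carries both changes.

If the inactive kinase sorts brighter than the parent and the phosphatase deletion sorts dimmer, phosphorylation inhibits. Swapped positions mean that it stimulates. The double should sort with the inactive kinase if the phosphatase undoes this kinase's work.

I will also blot individual cultures for kinase abundance and phosphotyrosine, checking inactivation in the background lacking the phosphatase. Tail variants earn the label unphosphorylated mimic only if they track the inactive kinase.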